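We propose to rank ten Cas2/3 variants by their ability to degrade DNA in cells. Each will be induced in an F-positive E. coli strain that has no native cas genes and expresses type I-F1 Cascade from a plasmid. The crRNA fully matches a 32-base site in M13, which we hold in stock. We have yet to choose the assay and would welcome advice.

Interference from the host's own CRISPR machinery is the obvious concern, but your strain has none. More important is that each variant changes just one part of a system that has two ways of producing the same effect. The surviving way can then conceal the loss. Vinculin offers a precedent: two internal contacts hold this adhesion protein closed, so breaking only one still yields no droplets with its partner talin.

Your two ways are binding and degradation, and every variant strain retains binding. The M13 stock invites a plaque assay, but type I-F1 Cascade can suppress those plaques by itself. Ten equally protected strains could include ten inactive nucleases. A non-targeting crRNA would not expose this, since it removes both functions together.

Please specify a transformation assay instead. Put the protospacer and PAM on a multicopy plasmid, and transform each strain with it and, separately, with a non-target plasmid. Plate serial dilutions with inducer and selection for all plasmids. Calculate interference as non-target divided by target colonies per microgram, from at least three independent experiments. Cascade has a marked partial effect even here, so include a Cascade-only strain as well as wild type. Confirm that their difference clearly exceeds replicate scatter, then rank variants by their margin over Cascade alone.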